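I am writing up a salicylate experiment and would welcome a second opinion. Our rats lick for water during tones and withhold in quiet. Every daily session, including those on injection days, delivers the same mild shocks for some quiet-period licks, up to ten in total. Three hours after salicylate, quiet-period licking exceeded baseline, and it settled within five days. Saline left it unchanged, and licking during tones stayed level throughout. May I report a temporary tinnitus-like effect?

The natural first move is to compare each rat's drug session with its baseline and saline sessions, and you should do exactly that. Baseline comparisons give false positives when shock is withdrawn at testing, because suppression then weakens regardless of treatment. Your shocks continued unchanged, so that explanation does not apply.

Calculate licks per quiet trial for each preceding tone, leaving out lick-free runs that start on a tone trial. Report the paired salicylate-minus-saline differences and the return to baseline. "Temporary tinnitus-like behavior" is appropriate wording, since the percept itself remains unverified.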